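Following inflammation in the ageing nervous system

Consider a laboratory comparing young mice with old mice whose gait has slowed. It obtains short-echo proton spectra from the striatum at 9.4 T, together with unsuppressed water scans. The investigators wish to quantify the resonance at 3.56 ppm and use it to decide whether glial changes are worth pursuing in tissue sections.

This resonance forms where myo-inositol and glycine signals overlap, and anatomy determines their shares. Glycine appears to predominate in mouse lumbar grey matter, making the customary reading unsafe there. The striatum, however, is forebrain and contains little glycine, so the customary myo-inositol assignment holds. Apply a standard sequence-matched brain basis, retain estimates with Cramér-Rao bounds within about 15%, and verify creatine against water before comparing ratios across ages. Higher myo-inositol would suggest a glial change and justify staining sections to confirm it.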